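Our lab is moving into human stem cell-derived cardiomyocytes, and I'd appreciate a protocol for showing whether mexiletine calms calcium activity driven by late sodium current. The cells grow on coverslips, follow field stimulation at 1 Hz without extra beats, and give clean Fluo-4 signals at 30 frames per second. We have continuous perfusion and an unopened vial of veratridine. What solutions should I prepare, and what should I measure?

Most people would look up veratridine's half-maximal concentration at the sodium channel and prepare a micromolar solution. That risks calcium overload that mexiletine cannot reverse. Without a pipette controlling voltage and sodium, a handful of channels held open can lengthen every beat and raise internal sodium, shifting sodium/calcium exchange toward calcium gain.

Prepare a nanomolar series instead. Paced adult mouse myocytes can respond to roughly 20 nmol/L, although the evidence is sparse and your cells may differ considerably. Try that for several minutes, filming without gaps and counting peaks unrelated to a stimulus. Move upward gradually if nothing changes. Move downward, on a fresh coverslip, if resting fluorescence keeps climbing or cells fail to relax. Keep the concentration that gives continuing extra events in cells that stay viable to the end.

Next, follow the same cells through control solution, veratridine, veratridine with mexiletine, and veratridine once more. Give each over two minutes and count during its closing 50 seconds. Divide the mean count with mexiletine by that with veratridine alone, and subtract from one to obtain suppression. Events should rebound when mexiletine leaves.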